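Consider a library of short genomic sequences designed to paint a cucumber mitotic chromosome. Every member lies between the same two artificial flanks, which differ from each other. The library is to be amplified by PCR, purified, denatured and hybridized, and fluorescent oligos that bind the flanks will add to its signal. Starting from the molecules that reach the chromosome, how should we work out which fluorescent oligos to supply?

A quick count gives two flanks and therefore two secondaries, which misses half the binding sequences.

Call the flanks on one strand A and B. PCR also makes the opposite strand, which carries their reverse complements, A′ and B′. Denatured chromosomal DNA offers a partner to the genomic segment of either probe strand. The artificial flanks have no chromosomal partner and remain accessible. The target therefore displays A, B, A′ and B′.

Secondaries A′ and B′ bind only the first strand. Reaching the second takes A and B as well, making four.

Counting sites cannot tell us whether these oligos will simply pair off in solution. In practice some do, yet four paint cucumber chromosomes more brightly than two, and about as well as single-stranded probes with two. Part of that gain may come from the larger amount of labelled oligo or from better binding by the added pair.

So leave the probe double-stranded. Premix all four secondaries, labelled at both ends, at 10 μM, add 1 μL to the hybridization mixture with 1 μL of probe, denature together and hybridize overnight at 37 °C.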